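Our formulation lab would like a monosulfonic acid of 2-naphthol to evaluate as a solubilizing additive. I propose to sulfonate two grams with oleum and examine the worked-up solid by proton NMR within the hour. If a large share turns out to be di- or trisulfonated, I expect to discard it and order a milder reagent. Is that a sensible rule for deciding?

Find out whether the composition holds before discarding anything. In the oleum crude of the pigment emodin, di- and trisulfonated products turn into one monosulfonic acid within about three hours in acetonitrile/hexane at room temperature. Whether naphthols follow suit is an open question, but if yours does, your rule would reject useful material.

Weigh out two equal samples of fresh solid. Run a quantitative proton spectrum of one immediately with an internal standard. Give the other three hours of stirring in that solvent pair at room temperature, evaporate all of it unheated, and measure it identically. Compare amounts against the standard, since a tidier spectrum alone doesn't demonstrate more product.

If your monosulfonic acid rises while the higher acids fall, stir the rest too. Extend the time for partial conversion, and cut it if 2-naphthol appears. Peaks lost without any product gained should send you looking for precipitation or decomposition. If the two samples match, separate what you have or order the milder reagent.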